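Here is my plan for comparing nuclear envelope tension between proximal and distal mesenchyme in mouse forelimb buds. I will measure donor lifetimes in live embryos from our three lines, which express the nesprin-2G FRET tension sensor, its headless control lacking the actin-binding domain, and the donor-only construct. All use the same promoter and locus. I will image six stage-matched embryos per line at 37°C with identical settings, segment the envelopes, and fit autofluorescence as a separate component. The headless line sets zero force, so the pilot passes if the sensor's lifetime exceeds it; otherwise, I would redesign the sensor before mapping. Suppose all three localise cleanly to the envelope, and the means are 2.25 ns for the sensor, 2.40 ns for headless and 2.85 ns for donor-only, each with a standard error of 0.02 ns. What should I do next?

Your sensor misses the pass criterion, but the direction of the miss matters. Against the donor-only lifetime, FRET efficiency is about 21% for the sensor and 16% for headless. Tension separates the fluorophores and lengthens the lifetime, so a sensor that bore no load should match a valid zero. Yours sits 0.15 ns below it, about five times the standard error of the difference. Neither noise nor a simple lack of tension accounts for that.

The usual imaging explanations have little room here. You matched stage, temperature and settings, fitted autofluorescence separately, and found clean envelope localisation. The shared promoter and locus also make large differences in transcription unlikely, although they cannot guarantee that the proteins pack alike.

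That leaves the assumption that deleting the actin-binding domain removes force and changes nothing else. The deletion could also alter fluorophore orientation, or reduce clustering and hence energy transfer between neighbouring molecules. Either could give headless a different unloaded lifetime. If the intact sensor's true zero were 2.10 ns, for example, your 2.25 ns would reflect real tension, and you would be discarding a working line. Compression of the sensor is also possible, and these three means cannot separate the explanations.

Unloading the intact sensor would help to tell them apart. If it is under tension, disrupting actin should shorten its lifetime, taking it further below headless. A rise towards headless would suggest actin-dependent compression or clustering, while no change would strengthen the case for redesign. I am fairly confident that headless is unproven as your zero, but much less sure that the sensor works.

So hold off on both redesign and mapping, and image the same limb regions in sensor embryos before and shortly after latrunculin treatment. Treat headless embryos alongside them to expose effects unrelated to load, and confirm by staining afterwards that actin was disrupted at the depth you imaged. If only the sensor's lifetime shortens, proceed to mapping, using each region's unloaded value as its baseline.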